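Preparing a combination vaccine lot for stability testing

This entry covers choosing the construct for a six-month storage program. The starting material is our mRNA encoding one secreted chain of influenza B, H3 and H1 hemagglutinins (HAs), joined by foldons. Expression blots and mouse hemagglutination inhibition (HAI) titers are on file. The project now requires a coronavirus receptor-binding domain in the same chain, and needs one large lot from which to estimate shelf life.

Inserting the new domain wherever cloning is easiest risks a lot that is weak before storage begins.

1. Keep B HA directly after the signal peptide, because an upstream domain can reduce titers against B and sometimes its neighbor.
2. Append the addition at the C-terminus. Repeated foldons can stay, but neither they nor long linkers make positions interchangeable.
3. Before making the lot, compare mouse HAI against every strain with the parent construct. Evidence for this order is limited, and storage comparisons cannot reveal potency that was missing from the start.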